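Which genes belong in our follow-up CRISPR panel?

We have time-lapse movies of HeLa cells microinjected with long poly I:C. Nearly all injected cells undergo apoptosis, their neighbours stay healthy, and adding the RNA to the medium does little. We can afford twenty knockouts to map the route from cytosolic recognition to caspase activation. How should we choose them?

The usual panel covers only cytosolic sensors and their effectors, which omits a required pathway. Full, rapid killing in HeLa also needs TRIF and acidic endosomes, and healthy neighbours reveal nothing about an injected cell's own endosomes. TLR3-type signalling becomes lethal when PKR halts translation, depleting the caspase 8 inhibitor cFLIP.

Before ordering, inject wild-type, PKR knockout, TRIF knockout and double knockout cells, following death from 3 to 24 hours. Also test six hours of 20 µM chloroquine pretreatment. If TRIF loss and chloroquine protect even partly, include TLR3 and caspase 8.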